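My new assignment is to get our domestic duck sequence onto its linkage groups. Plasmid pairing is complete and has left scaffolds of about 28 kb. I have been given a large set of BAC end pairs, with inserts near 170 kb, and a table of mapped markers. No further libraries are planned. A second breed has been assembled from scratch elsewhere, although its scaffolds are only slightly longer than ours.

Dividing 170 by 28 tells me that a BAC pair lands about six scaffolds away. However plentiful the pairs, I could end up with neighbors in different chains, threaded through each other's gaps and counted repeatedly in the span. I need something at a shorter range first.

The second breed can provide it for free. Its short scaffolds should often straddle our breaks, since the two were assembled independently. I will check both against the markers for collinearity, align them, and chain reliable hits into unique anchors, letting single-copy divergence set my identity threshold. Wherever our scaffolds sit side by side on one of theirs, with two pieces of support, I will join them. Only arrangement, orientation and rough gap lengths will carry over. Copying bases would contaminate later breed comparisons.

After that come the BACs, and finally the linkage groups. I cannot assume this is proven in birds, so I will look for marker conflicts and for a total span well above the genome size implied by our original scaffolds and leftover reads.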